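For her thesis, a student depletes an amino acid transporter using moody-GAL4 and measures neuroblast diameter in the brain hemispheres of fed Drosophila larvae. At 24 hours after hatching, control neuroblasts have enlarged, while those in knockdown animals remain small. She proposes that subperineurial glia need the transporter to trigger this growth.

**Where could the defect originate?** It could originate in subperineurial glia, neuropil glia or both. Limited evidence indicates that here the driver labels most of the former and almost half of the latter.

**How should she check her stock?** She should drive a nuclear reporter under identical conditions, classify all Repo-positive nuclei in whole hemispheres by position and morphology, and calculate each subtype's labeled fraction.

**What would support her proposal?** Neuroblasts should stay small when verified GAL80 expression protects neuropil glia. Another hairpin would merely target the same mixture.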